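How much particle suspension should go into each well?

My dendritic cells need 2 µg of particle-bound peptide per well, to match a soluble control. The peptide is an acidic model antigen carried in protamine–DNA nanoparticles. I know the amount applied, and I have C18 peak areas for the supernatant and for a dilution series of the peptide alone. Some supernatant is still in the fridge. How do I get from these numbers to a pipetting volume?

Divide 2 µg by the bound concentration (applied minus free), but remeasure free peptide first. Protamine-free standards can leave acidic peptide in the instrument for the next injection, despite a harsher gradient. That exaggerates free peptide, so you would overdose your cells. Supplement both the standards and the separated supernatant with 75 µg/mL protamine, keeping dilutions identical. Use the results only if the vials stay clear, the peaks resolve, and a protamine blank after your strongest standard shows almost no peptide. This concentration has little testing behind it, and you may need more.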